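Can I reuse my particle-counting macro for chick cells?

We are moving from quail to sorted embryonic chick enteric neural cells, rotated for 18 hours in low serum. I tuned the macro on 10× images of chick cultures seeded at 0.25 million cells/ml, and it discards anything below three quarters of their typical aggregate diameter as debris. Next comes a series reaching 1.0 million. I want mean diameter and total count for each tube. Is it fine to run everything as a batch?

A straight batch run could report too few aggregates and a falsely steady diameter. In quail, size holds roughly level up to about half a million cells/ml and then falls, even though aggregate growth is self-limiting. If chick behaves similarly, your filter will throw away real aggregates mainly in the dense tubes.

That pattern rests on one laboratory's work and needs checking in chick. Pilot both extremes, starting with 20× phase contrast, and set the debris limit by inspecting the smallest real aggregates at 1.0 million. Then freeze the rules for every tube, keeping a separate tally of tiny or loose clusters. Measure at least 50 aggregates per condition and tile whole samples for totals.

Check the output by conserving cells. With negligible division and equal volume, packing and incorporation, the count ratio is the density ratio multiplied by mean(d³) in the sparse tube over mean(d³) in the dense tube. Four times the cells with a hypothetical 20% drop in diameter means nearly eight times the objects. Confirm any trend with independent preparations.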